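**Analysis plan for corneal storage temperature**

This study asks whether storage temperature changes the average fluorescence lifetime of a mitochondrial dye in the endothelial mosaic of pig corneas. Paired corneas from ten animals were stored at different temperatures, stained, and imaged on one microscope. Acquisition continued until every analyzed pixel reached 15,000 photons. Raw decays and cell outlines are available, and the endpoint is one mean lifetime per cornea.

We will use conventional pixel-kernel fitting. Summing photons by cell matters when sparse decays may underrepresent the slow tail and shorten fitted lifetimes. At 15,000 photons per pixel, our decays are well sampled, so that step is unnecessary.

All images will receive identical biexponential fits. We will average the amplitude-weighted lifetime within each cornea and estimate the temperature effect from within-animal differences, with a 95% confidence interval. Because findings on count dependence are inconsistent between laboratories, routine quality control will include checking that one image's mean is stable with a larger kernel.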